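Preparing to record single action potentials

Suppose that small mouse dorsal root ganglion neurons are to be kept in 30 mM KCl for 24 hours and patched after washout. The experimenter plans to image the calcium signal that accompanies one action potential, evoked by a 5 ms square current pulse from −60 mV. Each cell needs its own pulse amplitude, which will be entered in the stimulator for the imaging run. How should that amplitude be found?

The right threshold search depends on what the number is for. When the purpose is to decide whether a day in KCl has reduced excitability, a search that ends at the first step-evoked spike can mislead. Treated small mouse neurons need larger ramps and give fewer spikes during strong steps, even though their step rheobase is usually not clearly different. That question calls for both ramps and steps well above threshold.

Here the number is a stimulator setting for a square pulse. The threshold for that same pulse is exactly the quantity required, and an ordinary step search measures it directly. Any effect of treatment on the response to the pulse is already included in the answer.

1. Establish the whole-cell recording, let it settle, and balance the bridge.
2. Adjust the holding current to bring the membrane to −60 mV, as it will be during imaging.
3. Deliver 5 ms pulses, beginning below threshold and increasing in small, equal increments. Leave a few seconds between pulses. Keep the duration fixed, because a threshold found with a long pulse does not transfer to a brief one.
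4. Note the lowest amplitude that evokes a full action potential.
5. Set the working amplitude modestly above this value, since firing right at threshold can be intermittent.
6. Repeat the pulse several times at the interval planned for imaging, and confirm that each delivery gives exactly one spike. Adjust the amplitude if necessary.
7. Record voltage throughout the imaging run, so that every calcium signal can be matched to its spike.

A ramp would give the threshold for a stimulus that this experiment never uses. Find the amplitude with square pulses in each cell, and proceed to imaging.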